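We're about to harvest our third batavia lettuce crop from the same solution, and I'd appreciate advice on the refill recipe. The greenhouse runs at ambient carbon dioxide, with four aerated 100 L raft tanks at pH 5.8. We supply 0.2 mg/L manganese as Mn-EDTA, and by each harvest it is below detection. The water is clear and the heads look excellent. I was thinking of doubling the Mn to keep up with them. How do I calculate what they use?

Hold off on doubling it until you have analyzed this harvest. Lettuce can be well supplied while dissolved Mn is undetectable. Even under your conditions, the fraction that disappears without turning up in plants ranges from zero to above half. Depletion therefore only caps uptake, and no universal factor converts one to the other.

1. Divide plants from each tank into roots, mature leaves and young leaves, and obtain dry weights and mineral concentrations for each. Don't expect roots to explain a gap.
2. Add up weight × concentration for the three fractions and scale to the tank. This is the crop's uptake.
3. Total this crop's measured inputs, including carried-over solution, refills and pH adjusters.
4. Divide uptake plus the amount still dissolved by that total. If other elements give 90 to 110% and Mn is low, report its balance as unaccounted for.
5. Multiply your target whole-plant concentration by about 3 g of dry mass per liter transpired. For example, a target of 0.06 mg/g gives a refill of 0.18 mg/L.

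Raise the dose only if the tissue results show the plants need more.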